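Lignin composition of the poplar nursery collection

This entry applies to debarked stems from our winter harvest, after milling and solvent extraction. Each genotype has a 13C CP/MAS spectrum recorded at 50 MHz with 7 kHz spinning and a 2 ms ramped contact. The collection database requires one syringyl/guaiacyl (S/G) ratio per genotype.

1. Avoid softwood subtraction. It roughly preserves rankings but about halves S/G and shrinks its range, probably because softwood's 153 ppm shoulder cancels genuine S signal.
2. Fit a representative spectrum with peaks at 153 (S), 148.5 and 146.5 ppm (both G) to establish positions, widths and shapes.
3. Fit every genotype with only amplitudes free, so overlaps are divided consistently.
4. Divide S area by total G area, since each unit contributes two carbons.
5. Check several genotypes by HSQC. Fitting usually matches it better, but results vary between laboratories.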